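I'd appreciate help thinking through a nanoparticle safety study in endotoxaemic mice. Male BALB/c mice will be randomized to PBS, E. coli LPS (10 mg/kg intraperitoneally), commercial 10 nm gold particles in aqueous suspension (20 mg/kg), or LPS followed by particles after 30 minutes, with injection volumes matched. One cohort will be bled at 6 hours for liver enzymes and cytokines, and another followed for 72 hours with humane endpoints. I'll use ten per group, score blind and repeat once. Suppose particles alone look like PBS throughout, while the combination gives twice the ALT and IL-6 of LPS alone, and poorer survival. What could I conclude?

I'll start with what is in the syringe. A 25 g mouse receives 250 μg of LPS and 500 μg of gold. Could endotoxin on the particles be topping up the challenge? To double the response, it would plausibly have to add tens to hundreds of micrograms, whereas even one microgram should raise cytokines in the particles-only mice. Those look like PBS controls, so contamination is a very poor explanation.

The suspending liquid goes in too. Ordinary gold colloid is only about 0.05 mg/ml, so this dose needs a concentrated stock, at least 1 mg/ml or so. Half a millilitre of a few millimolar citrate is unlikely to matter, but a preservative, surfactant or dissolved gold could be tolerated by healthy mice and still harm endotoxaemic ones. I'd check the formulation, since PBS doesn't control for those ingredients.

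Once injected, the particles acquire proteins, may bind some LPS, and largely end up in macrophages at the injection site or in the liver and spleen. Altered LPS handling there would be a mechanism of real harm. Could the fraction left in the blood distort the assays? It would be diluted, a kinetic ALT assay largely ignores constant colour, and an ELISA washes most particles away. Adsorption of IL-6 would tend to lower the reading, and no assay artefact could explain poorer survival.

I would therefore conclude that this preparation worsens inflammation, liver injury and survival in endotoxaemic male BALB/c mice, at a dose with no detectable effect on those measures in healthy ones. Testing only healthy animals would have missed the hazard. The particles are the likeliest cause, and adding an LPS plus particle-free filtrate group to the repeat would secure that attribution. The result would not establish the mechanism, or the risk at lower doses or in live infection.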